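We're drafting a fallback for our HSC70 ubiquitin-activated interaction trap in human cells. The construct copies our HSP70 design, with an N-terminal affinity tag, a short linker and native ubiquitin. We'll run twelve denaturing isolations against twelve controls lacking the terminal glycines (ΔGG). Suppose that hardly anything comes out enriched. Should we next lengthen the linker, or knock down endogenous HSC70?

Both ideas keep a borrowed tag that has a biological job of its own. When that job includes marking proteins for destruction, a trap may capture well and then vanish with its contents, which looks just like a failure to capture.

Your ubiquitin retains lysine 48. HSP70 tolerates that, but HSC70 loses essentially every hit, probably because chains built on that lysine send bait and partners to the proteasome. You could spend months on geometry and competition without touching the fault.

Change the fused ubiquitin to K48R first, ideally before the initial run. Put the same change in the ΔGG control, and in HSP70 if you will compare the two. Confirm by blot that only the active bait forms a ladder, then purify your twelve and twelve. Expect HOP, HIP and HSP90 among hundreds of partners, and revisit the linker only if the K48R version also fails.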